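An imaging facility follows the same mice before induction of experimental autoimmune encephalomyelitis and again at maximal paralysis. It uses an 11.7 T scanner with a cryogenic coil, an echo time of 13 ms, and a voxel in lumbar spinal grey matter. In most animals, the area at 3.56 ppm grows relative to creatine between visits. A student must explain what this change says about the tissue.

Question 1. Which metabolite most plausibly accounts for the growth?

Glycine does. Although brain spectroscopists label this position myo-inositol, glycine's singlet appears to outweigh it in mouse lumbar grey matter. With areas alone, the student should name glycine as probable and allow that myo-inositol may contribute. The evidence is limited, so phantoms and a few scans near 30 ms are worthwhile. Coupling suppresses myo-inositol at that echo time, whereas glycine weakens but persists.

Question 2. Do the stronger magnet and paired design make integration sufficient?

They do not. The signals lie only about 0.04 ppm apart, which is less than a typical cord linewidth, and pairing cannot reveal which one changed. The student needs a basis simulated for this field and sequence, containing both compounds from the first fit, with a range reaching 4.2 ppm.

Question 3. Suppose glycine meets a 15% Cramér-Rao limit but myo-inositol usually misses it. What follows about gliosis?

Nothing follows either way. Myo-inositol's change is undetermined, and higher glycine would indicate altered amino acid metabolism accompanying inflammation. Establishing gliosis calls for independent evidence, such as astrocyte and microglial stains.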